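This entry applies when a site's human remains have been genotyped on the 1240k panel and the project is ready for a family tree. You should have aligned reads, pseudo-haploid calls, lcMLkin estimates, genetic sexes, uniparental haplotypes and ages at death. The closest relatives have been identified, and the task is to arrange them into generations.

Complete steps 1 to 5 for every first-degree pair before drawing, without waiting for a contradiction.

1. Treat lcMLkin's labels as provisional. The fraction of the genome with no allele identical by descent, k0, should be zero for parent and child and about 0.25 for siblings. Overestimation can put parent and child inside a clean sibling cluster, even above 500,000 SNPs each. Neither the frequency nor the cause is established.

2. Where both people exceed about 500,000 SNPs, impute them separately with GLIMPSE and run ancIBD. Plot segment number against summed length for all pairs, using segments longer than 12 cM. A child inherits a complete set of autosomes from a parent, so expect nearly total sharing in a few long segments. Siblings share about three quarters, in more segments.

3. Plot mismatches divided by overlapping SNPs along every autosome, which avoids relying on imputation. Call the site's unrelated mean b. Parent and child remain around 0.75b. Siblings have the same mean but switch among long tracts at b, 0.75b and 0.5b.

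4. Control the noise, which can imitate switching. Start at 1 Mb and smooth or widen until sqrt(p(1−p)/n) is well below 0.25b, where p is the window's mismatch rate and n its SNP count. Compare with secure pairs of both kinds at similar coverage.

5. Give agreeing checks priority over k0. Record conflicting or sparse results as first degree, type unresolved, because a guess can displace whole branches.

6. Put siblings in one generation, and parent and child in successive ones. Without inbreeding, the child is related to both parental families, while each parent is unrelated to the other's. Death before puberty excludes parenthood, but adult ages give no direction. Leave unsettled directions open.

7. Test the tree against everyone's pairwise sharing to expose misplacements. Inspect runs of homozygosity, because close inbreeding alters these expectations.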